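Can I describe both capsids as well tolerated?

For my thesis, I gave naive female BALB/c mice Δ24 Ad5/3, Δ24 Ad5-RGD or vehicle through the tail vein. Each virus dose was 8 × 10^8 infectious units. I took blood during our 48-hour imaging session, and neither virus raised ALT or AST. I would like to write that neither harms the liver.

Bleeding at peak expression is customary, but it can miss an earlier enzyme spike associated with capsids killing Kupffer cells. Repeat with samples at approximately 12 hours plus 48–72 hours, testing ALT, AST and LDH against time-matched vehicle. Neither sample clears a vector alone: the second detects potentially severe injury linked to the liver expressing viral genes. Your vectors may show only the spike in BALB/c mice, but support is limited and other labs' findings are mixed. Check with a 6–72-hour pilot, and recheck whenever vector or strain changes.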